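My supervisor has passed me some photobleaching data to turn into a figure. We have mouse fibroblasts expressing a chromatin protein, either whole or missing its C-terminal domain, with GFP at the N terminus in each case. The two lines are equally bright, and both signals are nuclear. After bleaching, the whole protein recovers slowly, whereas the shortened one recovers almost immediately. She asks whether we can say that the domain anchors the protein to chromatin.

What else could make it so mobile? GFP might be lying across another chromatin contact. The whole protein would stay bound through its C-terminal domain and look healthy, while the shortened one would lose both footholds. Equal brightness and nuclear localization don't rule that out, and neither does using the same GFP.

The experiment I need most is both proteins with GFP at the C terminus. I'll bleach all four lines with identical settings at similar expression and compare each deletion with its own full-length partner. If slow recovery returns when GFP moves, I can't call the domain necessary. To resolve a disagreement, I'll fractionate cells expressing untagged versions, blot with an antibody against a shared region, and favour that answer.

I can't choose DNA length in a nucleus, but any follow-up with purified protein should span 20, 40 and 60 bp, since one short probe could miss the domain's contribution.

There is little evidence on how often tags do this, so our first reading may survive. Until we check, my legend will specify N-terminal fusions and acknowledge possible interference from GFP.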